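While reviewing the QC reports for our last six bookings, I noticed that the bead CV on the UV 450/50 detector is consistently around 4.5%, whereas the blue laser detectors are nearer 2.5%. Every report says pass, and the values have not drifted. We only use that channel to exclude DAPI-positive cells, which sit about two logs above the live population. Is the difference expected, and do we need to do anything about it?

Yes, the difference is expected, and you don't need to do anything. Bead CVs are commonly wider on UV detectors than on blue ones, because the bead dyes, the number of photons collected and the beam profile all differ between lasers. A steady 4.5% that passes QC is negligible beside a two-log separation, so carry on with your usual DAPI gate. It would only be worth mentioning to the facility if the CV began climbing over successive reports or failed QC.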